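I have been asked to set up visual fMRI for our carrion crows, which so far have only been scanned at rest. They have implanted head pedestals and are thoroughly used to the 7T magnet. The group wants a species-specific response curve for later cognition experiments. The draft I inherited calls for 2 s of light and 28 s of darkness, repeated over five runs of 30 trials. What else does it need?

An averaged visual response reflects only the lights the animal actually takes in. A comfortable bird in a dark bore may shut its eyes, and I would then be averaging in weak trials while admiring how still it lay. Dropping those trials could leave very few.

So each light should bring a drink, with nothing to solve. The pigeon recipe is overnight water withdrawal, about 0.2 ml offered for 1 s during the light, and free water afterward. I will get veterinary advice and ethical approval for a crow version. One pump will fill a cup at the beak tip, and another will empty it.

With the skull rigidly held and the lower jaw free, swallowing should barely shift the brain. I will log it with a piezoelectric sensor, locate the entopallium from run one, and average that primary visual tissue over the other four. I must label the result as light plus water.

The benefit is practical experience from pigeons, so my pilot will check eye opening, sustained drinking and head displacement in crows.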